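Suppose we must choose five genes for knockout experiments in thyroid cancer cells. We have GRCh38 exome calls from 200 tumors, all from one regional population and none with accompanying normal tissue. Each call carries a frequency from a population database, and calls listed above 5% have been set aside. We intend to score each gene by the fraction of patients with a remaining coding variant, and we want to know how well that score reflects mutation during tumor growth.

A tumor contains both inherited and acquired variants. Under random mating, an inherited autosomal allele of frequency p is carried by a fraction 1 − (1 − p)² of patients. It is removed only if the database lists it and the listed frequency exceeds the cutoff.

For p well above 5%, the second condition is nearly assured in a large, ancestry-matched sample, since the standard error is √[p(1 − p)/n] for n chromosomes. That formula says nothing about the first condition. Liftover, indel calling, coverage or quality control can plausibly erase an entry at any frequency. An unlisted allele with p = 0.5 therefore survives in 75% of patients, enough to put its gene at the top. The procedure follows from this.

1. Because omissions depend on the release, annotate normalized calls with current ancestry-matched frequencies, and never convert missing to zero. Replacing gnomAD v2.1.1 exomes with v4.0 can raise removals by tens of percent.

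2. Because resources have different gaps, remove a variant if its highest available frequency across gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes and local panels exceeds 5%.

3. Because the size of the gain is poorly established across ancestries and pipelines, calculate 100 × (new removed − old removed) / old removed on identical calls. Break it down by variant type and by formerly missing versus formerly below the cutoff.

4. Because remaining omissions mimic recurrence, check frequent survivors and finalists against another local resource.

5. Because each database adds its own errors, inspect quality flags and allele numbers for removals, especially those common only in exomes. Process any ancestry-matched normals identically and compare classifications, as real mutations may have been lost.

6. Because inherited heterozygous alleles tend to occupy half the reads, flag candidates for which more than half of carriers show allele fractions of 40–60%.

Only then score the genes. The ranking remains provisional until matched normals confirm somatic status.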